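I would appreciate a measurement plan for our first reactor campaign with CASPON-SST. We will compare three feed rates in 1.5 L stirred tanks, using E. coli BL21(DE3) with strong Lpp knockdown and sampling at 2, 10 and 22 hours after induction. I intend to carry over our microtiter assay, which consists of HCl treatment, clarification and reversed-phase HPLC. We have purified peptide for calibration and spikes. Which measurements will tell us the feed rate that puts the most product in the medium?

The detail that matters is that you are carrying an acid-based assay from plates into stirred tanks with Lpp strongly knocked down. In those reactors it often misses nearly all extracellular CASPON-SST, although it is reliable in low-density microtiter cultures. Acid-resistant membrane vesicles are a likely but unconfirmed cause. Spikes will show that the instrument works without showing that cell-made peptide is recovered. Make SDS-PAGE your titer assay from the first run.

1. Arrange a knockdown culture without product induction, sampled at matching ages.
2. At each time point, pellet the cells and split the supernatant. Reserve the gel portion without acidifying or filtering it. This is the most important step.
3. Heat that portion in SDS sample buffer. Run several dilutions on a 10–20% Tricine gel beside a dilution series of purified peptide and the uninduced control.
4. Stain with Coomassie. If the control shows a strong band at the product's position, confirm your band's identity before quantifying.
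5. Measure only the intact peptide band, using lanes within the standards' linear range.
6. Divide micrograms in the band by microliters of original supernatant loaded. For example, a band containing 1 µg from 2 µL of original supernatant would mean 0.5 g/L.
7. Run your HPLC assay on the other portion of the 2, 10 and 22 hour samples.
8. Wherever HPLC reads low, put the HPLC-prepared material on a gel beside the untreated material, loading equal amounts of original supernatant. If the band is lost, work on sample preparation. If it survives without a matching peak, confirm its identity before changing the chromatography.

Accept HPLC only once it matches the gel on these reactor samples, and repeat the comparison whenever medium, scale or knockdown strength changes. For this campaign, report the gel estimates and select the feed rate with the highest titer of intact peptide.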